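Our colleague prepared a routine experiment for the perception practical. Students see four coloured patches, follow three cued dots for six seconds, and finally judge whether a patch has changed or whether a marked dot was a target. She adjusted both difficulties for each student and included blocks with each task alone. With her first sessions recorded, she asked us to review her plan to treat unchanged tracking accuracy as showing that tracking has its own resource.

That conclusion would be unsafe. Her colours must persist through a whole tracking episode, which students may prioritise. Memory can therefore take the damage and tracking appear free, despite her calibration and single response. She should rerun with patches and target cues appearing together, both probes appearing together after the motion, and the randomly chosen question disclosed last. Then she should compare each task against its single-task baseline, student by student, because evidence for this remedy is still modest. Losses in both would show interference without identifying the stage responsible.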